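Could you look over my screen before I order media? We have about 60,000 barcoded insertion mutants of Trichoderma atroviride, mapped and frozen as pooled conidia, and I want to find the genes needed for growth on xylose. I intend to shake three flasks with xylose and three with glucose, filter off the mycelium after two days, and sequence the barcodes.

Replace the flasks with agar, and sequence newly formed conidia. Expect replicate fitness correlations near 0.1 from liquid mycelium and near 0.6 from plates. Hyphae never separate and remix, so lucky germlings may dominate a flask. That explanation is unproven and the evidence is narrow, so pilot first, checking both replicate agreement and depletion of known xylose mutants.

Revive the pool on rich agar with amino acids, nucleobases, and vitamins. Save some fresh conidia as a reference, and spread the rest in triplicate on minimal agar with 1% xylose or 1% glucose. After about 84 hours at 28 °C, harvest and mix each replicate's conidia.

Keep insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed across compared samples. Average log2(final relative abundance / reference relative abundance) within genes. Call a defect when fitness is below −1.5 and fitness divided by its standard error is below −3, against both the reference and glucose. The glucose comparison removes mutants that sporulate poorly everywhere. Confirm hits with individual strains.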